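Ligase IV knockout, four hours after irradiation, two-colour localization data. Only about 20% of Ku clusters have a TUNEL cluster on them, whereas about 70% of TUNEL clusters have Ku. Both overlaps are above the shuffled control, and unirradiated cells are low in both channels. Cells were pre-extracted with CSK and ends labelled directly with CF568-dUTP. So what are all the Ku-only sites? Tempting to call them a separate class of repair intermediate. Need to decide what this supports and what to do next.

My best bet is that most Ku-only sites are ordinary breaks that your TUNEL reaction missed. TdT seems to add bulky dye-coupled nucleotides much more slowly than natural ones, so a short reaction with excess natural dNTPs can leave tails with little or no dye. The data support Ku associating with radiation-induced ends, but not yet a separate intermediate. The 20% versus 70% asymmetry is what you'd expect if one channel simply detects fewer sites.

The next possibility is that the ends are unavailable to TdT. Without ligase IV, Ku and DNA-PKcs can persist on ends and shield them once crosslinked, and radiation leaves some 3′ phosphates and phosphoglycolates that TdT cannot extend. Less likely, given your low unirradiated signal, are RNA-bound Ku surviving CSK or single antibodies blinking enough to resemble clusters. Adding about 0.3 mg/ml RNase A to the extraction, if you don't already, and calibrating against isolated antibodies will address those.

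First, plot TUNEL localizations within Ku-only clusters against random nuclear regions and a no-TdT sample. A subthreshold excess would point to weak labelling, though dye-free tails would show none. Then repeat the four-hour condition, comparing your current reaction with 50 µM CF568-dUTP and 10 µM total natural dNTPs for 12 hours at 37 °C in a dark, humid chamber. The optimum for your dye may differ, so vary dNTPs and time until counts level off while the no-TdT control stays low. Run BrdUTP plus antibody, or EdUTP plus click detection, alongside, keeping Ku staining and analysis constant. If Ku counts hold while the overlap climbs well above its own shuffled control, labelling efficiency was the limitation.

If it barely moves, try shorter fixation to improve access and, separately, endonuclease IV before tailing to clean up blocked 3′ ends. That enzyme also cuts abasic sites, so give unirradiated cells the same treatment. A useful benchmark is AsiSI or Cas9 cutting in the knockout, because those breaks have clean 3′ hydroxyls. Finding only 20% overlap there too would implicate detection or access.

I'd only pursue a distinct class if the population survives these tests, carries an independent marker such as phosphorylated DNA-PKcs, and shows its own kinetics. For now, call them “Ku clusters without detectable end labelling”.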